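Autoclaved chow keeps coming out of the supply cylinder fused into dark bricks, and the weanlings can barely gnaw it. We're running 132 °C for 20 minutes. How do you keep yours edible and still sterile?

Dark, fused chow usually means too much heat combined with wet steam and tight packing. I would try 121 °C with shallow layers and proper drying, validating the change before any food enters an isolator.

1. Confirm that the diet is an autoclavable formulation. These are fortified against vitamin loss, and some are coated to reduce clumping.

2. Pack it loosely, about 2–3 cm deep, in steam-permeable bags or on perforated trays. Pellets soften when hot and fuse under their own weight, so avoid stacking, and keep the cylinder's filter area clear.

3. Start trials at 121 °C for 30 minutes at load temperature, with at least three prevacuum pulses. The cylinder's centre lags behind the chamber, so the programmed hold may need to be nearer 45–60 minutes. A logger buried in the food will tell you.

4. Dry under vacuum for 20–30 minutes and unload promptly. Once the cylinder is safe to handle, rock it gently to separate the pellets, protecting the filter and end seal.

5. Validate three full loads with Geobacillus stearothermophilus indicators inside the central bags, and culture the food aerobically and anaerobically. Keep using indicators in every load afterwards.

The pattern in your next load will help locate any remaining fault. Uniform darkening suggests excess heat, damp clumps at the bottom suggest condensate, and fusion mainly in the fullest bags suggests packing. For wet loads, have the steam trap and drain checked.

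If it stays too hard, try another autoclavable diet, or use vacuum-packed chow irradiated at 50 kGy, brought through the port with your validated sterilant. It costs more and needs batch sterility checks, but retains its texture.

The weanlings need something edible today, so give them crushed sterile pellets soaked in sterile water on the cage floor, replaced daily, and check their weights and incisors. Discard the darkest bricks, since soaking won't restore the damaged vitamins and protein.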